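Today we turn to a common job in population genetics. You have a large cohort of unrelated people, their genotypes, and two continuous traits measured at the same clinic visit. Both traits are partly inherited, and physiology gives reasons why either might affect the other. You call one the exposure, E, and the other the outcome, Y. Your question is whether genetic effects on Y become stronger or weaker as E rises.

Most people multiply an interaction polygenic score by measured E, but this can detect an interaction running the opposite way. Suppose E contains g×Y, with g a genetic value. Your scan picks up g's variants, so your product contains roughly g²×Y. Of course that predicts Y! The coefficient itself is biased, so neither replication nor robust standard errors will rescue you.

Put E's polygenic score in the product instead, because it doesn't carry g×Y.

Standardize the traits and split your sample 80:20. In the larger part, regress Y on each variant, E, their product and covariates, giving weights for additive and interaction scores, S_add and S_int. Scan E additively for S_E. In the smaller part, standardize these scores, confirm that S_E predicts E, and test the product in

Y ~ S_add + E + S_int + S_int×S_E + covariates.

Notice that measured E stays in. Now swap the traits, repeat everything, and correct for both tests.

A signal in just one direction supports that direction if the other test had reasonable power, though it doesn't establish causation. You lose power, and support comes mainly from simulations, so simulate null and one-way interactions on your own genotypes.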